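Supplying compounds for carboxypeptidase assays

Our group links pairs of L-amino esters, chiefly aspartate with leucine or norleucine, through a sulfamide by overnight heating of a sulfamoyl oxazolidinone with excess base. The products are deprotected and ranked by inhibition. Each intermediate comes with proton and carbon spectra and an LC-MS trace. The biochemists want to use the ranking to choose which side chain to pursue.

1. Before ranking, inspect for doubled signals and integrate resolved NH pairs. Hot base may generate diastereomers of identical mass, distorting potency.
2. Remake mixtures through the sulfamoyl chloride, heating one ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride (60 °C, 24 hours, gas trap). Omitting base avoids the suspected cause.
3. Combine the isolated chloride with its partner in ice-cold dichloromethane, add triethylamine last, and allow 30 minutes at room temperature. This limits exposure to base.
4. Remeasure the ratio, because evidence for this remedy is thin.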